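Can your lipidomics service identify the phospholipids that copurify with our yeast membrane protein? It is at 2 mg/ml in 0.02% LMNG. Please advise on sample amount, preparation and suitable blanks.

Copurifying phospholipids can normally be identified by LC-MS/MS from a sample like yours. Expect lipid class and total chain length and unsaturation, often with the individual chains. The main complication is LMNG, which carries into the extract and suppresses ionisation, so please confirm detergent tolerance and final amounts when booking.

1. Allow 100 to 200 µg of protein per sample (50 to 100 µl), ideally from three independent purifications. One extra aliquot allows a pilot run.
2. Finish with size exclusion in a simple buffer, such as 20 mM HEPES and 150 mM NaCl, with the lowest LMNG concentration the protein tolerates. Avoid Triton, Tween, PEG and added lipids, and declare any CHS.
3. Use unconcentrated peak fractions if possible. LMNG micelles concentrate with the protein, so the true level may be well above 0.02%.
4. Snap-freeze in glass vials suitable for freezing, with PTFE-lined caps, store at −80 °C and ship on dry ice. Leave samples unextracted so that internal standards can be added first.
5. Include about 0.5 ml of buffer from the same detergent lot, put through the same concentrator procedure if you used one. An extraction blank should be run alongside it.
6. Provide a mock purification from untagged or empty-vector yeast, collecting the same fractions. This is the most useful background control, although an unrelated membrane protein purified identically is a better test of specificity.
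7. Include starting membranes, about 100 µg of total protein, to show which lipids are enriched.

Please also state the yeast species, growth conditions, protein mass and whether you need lipid-to-protein ratios, which require class-matched standards and an accurate protein concentration. Request ergosterol or phosphoinositides in advance, as they need different methods.

Copurification alone doesn't establish specific binding. If that is your question, add a more extensively washed sample, because lipids that persist and are enriched over the membranes are your best candidates.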